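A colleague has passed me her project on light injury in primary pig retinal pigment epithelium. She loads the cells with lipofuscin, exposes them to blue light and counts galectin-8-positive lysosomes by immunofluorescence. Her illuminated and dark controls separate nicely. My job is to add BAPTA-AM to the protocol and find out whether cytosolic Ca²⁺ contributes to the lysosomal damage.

Her controls show that the stain works with Ca²⁺ available, but I am about to change that. At macrophage phagosomes, galectin-8 recruitment can depend on local Ca²⁺ leakage. I don't know whether that extends to light-injured pig cells. If it does, broken lysosomes will look healthy under BAPTA-AM.

I'll therefore judge damage by galectin-3, whose recruitment tolerates chelation, and co-stain galectin-8 and a lysosomal marker. First I need a light dose giving clear, unsaturated galectin-3 labelling above the lipofuscin autofluorescence. Then I'll run vehicle, BAPTA-AM and equimolar EGTA-AM, the slower chelator, in light and darkness.

Each channel gets its own segmentation. My endpoint is mean galectin-3-positive lysosomes per illuminated cell minus the matching dark mean, compared within each independent preparation. I'll switch to fractions if lysosome numbers shift.

Separately, I'll record what proportion of those lysosomes carry galectin-8. A drop there would point to failed recruitment. Galectin-3 leans towards extensive damage, so I'll measure escape of preloaded dextran to look for smaller lesions and to verify any apparent protection.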